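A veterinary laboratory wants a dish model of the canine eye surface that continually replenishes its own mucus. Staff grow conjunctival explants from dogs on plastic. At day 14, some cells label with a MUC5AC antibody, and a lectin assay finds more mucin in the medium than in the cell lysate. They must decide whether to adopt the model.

**1. Does the abundance of mucin in the medium show that it is being replenished?**

No. Release can exceed storage while both dwindle. Conjunctival outgrowths may stain and secrete after losing detectable MUC5AC mRNA and most full-size protein, possibly by drawing on existing reserves.

**2. What should the staff measure?**

They should save each dog's fresh epithelium as the benchmark, then sample explant-free outgrowths on days 7 and 14. With efficient canine primers, remaining MUC5AC expression is 2^−(ΔCq cultured − ΔCq fresh), where ΔCq is the target Cq minus the mean for stable reference genes. They should also blot for MUC5AC around 500 kDa and above, and follow cellular and released mucin per microgram of cell protein, using identical collection windows.

**3. What would justify adoption?**

Transcript must stay quantifiable, the large protein must stay distinct, and all four measurements must hold through the second week without having collapsed from the fresh baseline. This reasoning rests on limited human evidence, so staff should verify their reagents on fresh dog tissue and establish their own limits in pilot cultures.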